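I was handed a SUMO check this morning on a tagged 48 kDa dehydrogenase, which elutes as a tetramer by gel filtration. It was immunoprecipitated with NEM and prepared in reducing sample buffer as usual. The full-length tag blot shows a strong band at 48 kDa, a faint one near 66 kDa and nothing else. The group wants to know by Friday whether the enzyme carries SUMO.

The word tetramer makes me pause over sample preparation. When an oligomer survives SDS, it can keep SUMO hidden on the membrane although the tag antibody still binds, and it then needs prolonged incubation in 2× SDS loading buffer to release monomers. Here, though, the enzyme already runs at 48 kDa, with nothing near 96 or 192 kDa. Gel filtration describes its native state, and our normal preparation evidently takes it apart. Extra heating would only risk damaging it.

I will use the ordinary protocol, keeping NEM in the lysis buffer, and probe for the tag and SUMO. I will include a pull-down from untagged cells and a known SUMOylated protein as controls.

The faint band is about 18 kDa above the main one, which fits a single SUMO. If both antibodies recognize it, I will wash the NEM out of a portion of beads and treat that portion with SUMO protease. If the band then disappears, I can report that the enzyme is SUMOylated.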